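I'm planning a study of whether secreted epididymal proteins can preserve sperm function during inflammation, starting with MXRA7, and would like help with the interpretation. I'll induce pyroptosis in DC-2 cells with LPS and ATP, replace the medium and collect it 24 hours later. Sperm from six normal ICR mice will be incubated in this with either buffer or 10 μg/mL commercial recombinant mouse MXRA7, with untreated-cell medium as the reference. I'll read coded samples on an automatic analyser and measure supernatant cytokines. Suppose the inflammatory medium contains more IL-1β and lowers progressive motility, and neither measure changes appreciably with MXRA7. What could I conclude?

Let's draw the order of events: the cells release cytokines, we take their medium away, and only then does MXRA7 arrive, alongside the sperm. The IL-1β is already made, and sperm should contribute little. Unchanged IL-1β is therefore what we'd expect even from a protein that suppresses its release, so motility is our informative measurement.

Could the recombinant preparation harm sperm and hide a real rescue? Additives or endotoxin might, but 10 μg/mL is a modest protein load, and a matched buffer covers the additives. Any remaining harm would also have to cancel the benefit almost exactly. That is much less likely than little effect, though adding MXRA7 to the reference medium would check it cheaply.

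We should also ask what lowered motility. Replacing the medium removes most LPS and ATP, but injured cells release many things, so we can't single out IL-1β. That limits the mechanism without spoiling the treatment comparison.

We can conclude that the inflammatory medium impairs progressive motility, and that this MXRA7 preparation at 10 μg/mL gave no appreciable direct protection under these conditions. The confidence interval on the within-mouse differences tells us how much rescue we've excluded. Other doses, native protein and effects on the epithelium remain open, and testing the last means adding MXRA7 to DC-2 cells before and during stimulation.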